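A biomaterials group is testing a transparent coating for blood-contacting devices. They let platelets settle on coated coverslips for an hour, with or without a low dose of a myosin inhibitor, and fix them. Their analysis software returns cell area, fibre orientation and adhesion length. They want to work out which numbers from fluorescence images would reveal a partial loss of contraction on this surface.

Consider what a fluorescent structure records. Its outline shows how far it extends, while its signal reflects how much labelled protein it holds. Modest myosin activity apparently suffices to establish the outline, so partial inhibition can leave all three software outputs steady while the contents loosen. We therefore need signal relative to size, resolved below the diffraction limit.

For an actin bundle in STED, the background-subtracted integral I of a perpendicular profile scales with the actin present. Dividing by the full width at half maximum w gives a packing index, I/w, which should drop. Myosin IIA clusters, segmented at a constant threshold, should likewise lose intensity.

For vinculin in STORM, DBSCAN groups localisations within adhesions into nanoclusters of area A containing N points. Loosening should raise A and lower N/A.

Both I and N also depend on labelling and acquisition, so N is no molecule count, and each donor's samples must be processed identically before paired comparison.

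These expectations rest on limited evidence from fibrinogen-coated glass. Validate the coating with 3 µM blebbistatin against vehicle and an independent force measurement.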